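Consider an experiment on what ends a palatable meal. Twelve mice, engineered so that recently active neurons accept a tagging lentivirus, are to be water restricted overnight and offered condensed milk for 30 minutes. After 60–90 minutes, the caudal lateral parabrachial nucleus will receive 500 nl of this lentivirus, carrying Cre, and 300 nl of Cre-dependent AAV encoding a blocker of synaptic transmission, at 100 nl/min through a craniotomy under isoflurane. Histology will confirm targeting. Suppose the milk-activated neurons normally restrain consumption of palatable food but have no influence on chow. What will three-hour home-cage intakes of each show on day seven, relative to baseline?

Let's follow the logic from the tag. Milk activates a set of parabrachial neurons, and we inject while their recent activity makes them receptive to the lentivirus. Those cells receive Cre, which switches on the blocker carried by the AAV. A week is early for peak AAV expression, but is reasonably enough for a potent blocker to act. We are then removing a brake that, by assumption, applies only to palatable food.

Could the procedure itself change intake? We are putting 800 nl into a small nucleus involved in taste and appetite, so some damage and inflammation are plausible. To mask the effect, these would have to suppress drinking substantially on day seven, or destroy much of the circuit. Isoflurane clears within hours, and postoperative appetite usually recovers within a few days. Lingering illness would also tend to reduce chow intake and body weight. To mimic the effect, damage would have to raise milk intake selectively in most animals, which is possible but unlikely after slow injections. Mice given a Cre-dependent fluorophore in place of the blocker would establish that attribution.

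We might also tag some neurons responding to thirst or rehydration. However, they would have to promote milk intake strongly enough to cancel the loss of the brake, and we have little reason to expect that.

So, in correctly targeted mice, we expect three-hour condensed milk intake on day seven to be above baseline, probably through longer bouts or later meal termination, while chow intake stays about the same.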